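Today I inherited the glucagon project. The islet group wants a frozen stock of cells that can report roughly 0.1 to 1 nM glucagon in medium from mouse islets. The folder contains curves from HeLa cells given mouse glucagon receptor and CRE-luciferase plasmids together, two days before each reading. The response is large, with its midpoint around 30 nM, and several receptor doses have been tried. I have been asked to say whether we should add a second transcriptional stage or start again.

I can't choose either from these curves, because they all come from transient co-transfection. That can hide a factor of a hundred or more in sensitivity. Does the receptor titration reassure me? It changed the mean dose, but some cells would still have received far more plasmid than others, and that unevenness is the likely culprit. The large response only tells me what happens at saturation. What I need first is an EC50 from cells with an integrated receptor.

I'll move the receptor, under a constitutive promoter, into a Sleeping Beauty transposon with blasticidin resistance, and the reporter into one with puromycin resistance. If the reporter construct is delayed, I can transfect the existing one into a receptor-only pool.

For 600,000 cells, I'll start with 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine for 16 hours. Selection will take about ten days, beginning at 5 µg/mL blasticidin and 2.5 µg/mL puromycin as the markers require. I need to see untransfected HeLa cells die.

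Then I'll plate the pool, freshly co-transfected cells and receptor-free cells, matching reporter, medium and timing. Each gets vehicle and 1 pM to 10 µM glucagon in triplicate for about 24 hours. I'll fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is slope, check both plateaus, and compare log EC50 across separate runs. I won't promise a particular gain, since there is little evidence on how well it carries between receptors and hosts.

To pass, 0.1 to 1 nM must give graded signals exceeding the vehicle mean plus three standard deviations. For the stock, I'll sort single cells, screen a few dozen clones, and check the best with an antagonist, in islet medium and over passages. A second stage comes up again only if those cells aren't sensitive enough.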